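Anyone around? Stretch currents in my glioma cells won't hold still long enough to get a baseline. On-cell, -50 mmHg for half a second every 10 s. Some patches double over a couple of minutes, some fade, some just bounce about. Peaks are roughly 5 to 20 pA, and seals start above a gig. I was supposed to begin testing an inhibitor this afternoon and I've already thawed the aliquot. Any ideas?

Much of that bounce is probably normal channel statistics. At 1 to 2 pA per opening, your peaks represent only a handful of channels, so swings of 30% or more are expected. The steady rises and falls are more likely the patch changing under repeated suction. Keep the aliquot on ice if aqueous, or at room temperature if in DMSO, and give this an hour.

1. Average your existing sweeps in blocks of six, using mean current or charge instead of peak. If the blocks are flat, you already have a baseline.

2. For fading, try 200 ms pulses every 30 s at about -30 mmHg, or the gentlest suction that responds reliably. Recovery after a two-minute rest suggests accumulated inactivation. No recovery suggests rundown, so move to another patch.

3. Growth usually means the membrane is creeping up the glass or leaving the cytoskeleton. Seal gently, check that pressure returns to zero, and allow five to ten conditioning pulses. Discard the patch if holding current and noise climb too, since the seal is probably failing.

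4. If single-channel amplitude also drifts, the resting potential is wandering. A bath with about 140 mM KCl brings it near zero, and you can then hold the patch at -80 mV.

Go ahead if three successive blocks agree within about 20% without a trend, and interleave vehicle patches on the same schedule, because rundown looks just like inhibition.

Check that your inhibitor can reach the channels, though. The seal shields the outer face from the bath, so something like GsMTx4 needs to go in the pipette or onto outside-out patches.

If the baseline still wanders, compare separate patches this afternoon, with inhibitor or vehicle in the pipette, preincubating too if it's membrane-permeant. Average the first five pulses at a fixed time after sealing and count the blank patches. Expect to need at least 10 to 15 per group, so treat today as a pilot.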